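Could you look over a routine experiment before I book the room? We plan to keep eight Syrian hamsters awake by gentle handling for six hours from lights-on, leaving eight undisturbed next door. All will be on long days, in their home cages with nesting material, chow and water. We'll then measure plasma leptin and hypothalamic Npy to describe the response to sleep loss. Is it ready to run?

Your groups have the same access to food, and the design takes that to mean they have the same nutritional state. Whenever a treatment alters how long an animal is up and moving, that assumption can fail. Spending and eating needn't change in step, and signals that track the body's reserves respond to the gap.

Leptin and Npy are signals of that kind. If handling leaves your hamsters short of energy, leptin could fall and Npy rise, and you might publish a hunger response as a consequence of sleeplessness. Overeating could distort the picture too.

In mice, this procedure can cost about 5% of body weight despite free chow. Results are mixed across laboratories, and intake can hold steady or more than double. Whether hamsters do either needs testing, so run a pilot before the main experiment.

Weigh each animal at the intended collection time on two baseline days and after the session, and calculate change from its own mean. Measure intake in both groups, allowing for crumbs, hoards and pouched food.

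If the handled animals eat extra, match their intake to the controls' or withhold food from both. Look at their weights regardless, since the extra may not cover their costs.

If they lose weight, go beyond pair-feeding and add an undisturbed group without chow for those six hours. Adjust that fast to give a similar loss, record whether they sleep, and collect everyone at one circadian time without refeeding. It is a reasoned control, as yet unvalidated. Compare the handled hamsters directly with both resting groups, and treat anything that fasting reproduces as possibly metabolic.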